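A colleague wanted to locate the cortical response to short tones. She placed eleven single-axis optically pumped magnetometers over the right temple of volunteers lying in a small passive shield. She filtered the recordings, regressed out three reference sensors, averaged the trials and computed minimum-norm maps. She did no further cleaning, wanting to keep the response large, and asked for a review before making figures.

A large response can still be buried in interference that survives regression. She should provisionally add first-order homogeneous field correction after regressing. With the sensors' unit orientations as rows of N, multiply both data and lead field by M = I − N pinv(N), then whiten at rank eight. Sensor amplitudes may halve, but noise can fall much further. She should therefore compare signal-to-noise ratios, |peak mean − baseline mean| / baseline standard deviation, on identical trials with and without correction. It stays if that ratio improves across volunteers and the maximum lies near auditory cortex.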